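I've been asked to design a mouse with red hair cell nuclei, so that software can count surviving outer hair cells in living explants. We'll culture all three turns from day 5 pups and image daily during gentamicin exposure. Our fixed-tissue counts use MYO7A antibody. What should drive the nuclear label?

My first thought is to borrow the promoter of our antibody's target. But that would mean trusting a genetic stand-in to cover everything the stain covers. Any cells it omits will look absent while being perfectly alive. I remember that soon after a mouse heart attack, an αSMA reporter misses most fibroblasts containing that protein, probably through delay. In my explants, the software would either score unlabelled cells as lost or never follow them, and we'd have no true measure of their survival.

The antibody sees several MYO7A isoforms, while the standard promoter follows only the canonical one. It is bright in inner hair cells, faint in apical outer cells and essentially dark in basal ones, which seem to rely on a second start site. Older pups wouldn't help, as the gradient lasts.

I'll use CAG, a floxed stop and the nuclear reporter, with Gfi1-Cre. In untreated explants of the same age, I'll match red nuclei to MYO6-stained cells, row by row in every turn, before trusting automated counts.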